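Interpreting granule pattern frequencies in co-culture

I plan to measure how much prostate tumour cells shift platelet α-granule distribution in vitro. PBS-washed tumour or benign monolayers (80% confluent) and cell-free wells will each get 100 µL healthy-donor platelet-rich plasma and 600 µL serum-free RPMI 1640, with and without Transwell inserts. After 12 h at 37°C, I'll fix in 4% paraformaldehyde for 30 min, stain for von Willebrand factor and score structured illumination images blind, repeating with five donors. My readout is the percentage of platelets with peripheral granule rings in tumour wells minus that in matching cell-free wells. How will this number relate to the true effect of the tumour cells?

Your platelets first experience a sevenfold dilution of their plasma and its anticoagulant, then settle towards cells that may carry tissue factor. If thrombin formed, they would degranulate and disappear into clots. Assuming ordinary citrated plasma, however, I estimate roughly 2.5–3 mM citrate against 0.65 mM total calcium, because RPMI is low in calcium. That leaves around 0.1–0.2 mM free, which supports coagulation poorly. Wholesale clotting is therefore unlikely, although a calcium-rich medium would change that.

Over the next twelve hours they sit warm, with glucose and some plasma protein. Most should remain viable, though some will age or activate. Platelets in your matching cell-free wells experience the same wait, inserts and fixation, so subtraction should remove most of this background. It would seriously compress the difference only if most control platelets had already changed or become unresponsive.

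Finally, platelets touching tumour cells may stick or release their von Willebrand factor and escape scoring. This would have to remove a substantial share to matter. You are adding roughly tens of millions of platelets to a few hundred thousand cells, so adhesion alone should take a minority. Extensive aggregation could take more, but would show as clumps and poor recovery relative to controls.

I expect your number to be a reasonable estimate of the net change in ring frequency caused by the tumour cultures at twelve hours. Inserts that exclude platelets give the diffusible effect, and wells without them add contact. Compare it with the equivalent benign difference to see how much is specific to tumour cells.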